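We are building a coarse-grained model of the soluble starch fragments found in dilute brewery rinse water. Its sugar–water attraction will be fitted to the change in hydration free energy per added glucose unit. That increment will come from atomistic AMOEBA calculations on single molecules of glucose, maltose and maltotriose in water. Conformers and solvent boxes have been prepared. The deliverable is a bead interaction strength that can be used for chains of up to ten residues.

The fitted attraction will inherit any error in the atomistic increment, so the hydroxyl parameters must be settled first. AMOEBA workflows normally reduce hydroxyl oxygen quadrupoles to 0.7 or 0.6, an adjustment made for small alcohols. This weakens hydrogen bonding at each site. At 0.7, every added residue loses about 3 kcal/mol of favorable hydration, so a ten-residue chain could be off by roughly 30 kcal/mol. We will use full oxygen quadrupoles.

1. We will generate multipoles with Poltype2 and grid-based distributed multipole analysis. Another scheme would require fresh validation.
2. We will compare the delivered quadrupoles with their gas-phase originals and reverse any reduction by dividing every affected component by the factor used. Hydrogens will receive no scaling.
3. We will compute the free energies of switching off electrostatics in vacuum (A), electrostatics in water (B) and van der Waals interactions in water (C). Hydration free energy equals A − B − C.
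4. We will quote the spread of three replicates, since bootstrap errors are too optimistic.
5. We will weight glucose as 36% α and 64% β and compare it with about −25.5 kcal/mol. The β form alone should be near −26.
6. Since glucose's low volatility makes this target uncertain, we will check its other properties. We expect about 11 hydrogen bonds to water (3.5 Å cutoff, angles above 145°), donor lifetimes around 8 ps, and finite-size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg. Shell structure hardly changes with scaling and will not guide the decision.
7. We will assess the α1→4 torsions separately against NMR estimates, because full quadrupoles leave them displaced.
8. We will regress hydration free energy on residue count and tune the bead attraction to reproduce the slope, carrying the replicate uncertainty through.

The model will be intended for use below about 0.5 mol/kg. In syrups, expect the underlying parameters to give diffusion around five times too slow, about twice the slowdown with scaling. Other sugars are untested, so adding one will require runs at both 0.7 and 1.0, judged against independent data.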